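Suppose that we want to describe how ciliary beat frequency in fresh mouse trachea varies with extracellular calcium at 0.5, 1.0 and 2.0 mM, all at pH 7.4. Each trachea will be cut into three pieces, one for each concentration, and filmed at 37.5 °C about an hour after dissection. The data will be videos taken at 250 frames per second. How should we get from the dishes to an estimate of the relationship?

Begin with the signal. Beating cilia make a pixel brighten and darken periodically. With N frames recorded at R frames per second, a fundamental peak in Fourier bin k corresponds to a frequency f = kR/N. A thousand frames at our rate resolve steps of 0.25 Hz.

That frequency reflects the animal, the temperature, the time since dissection and the bath. At fixed temperature and pH, we can write f = a + g(c) + h(t) + error, where a is the animal's baseline, g is the effect of calcium concentration c, and h is drift with time t. Subtracting readings from the same animal at the same time removes a and h, leaving the difference in g. That difference is interpretable only if we know c.

When the aim is simply to measure frequency in fresh, warm mouse trachea within twelve hours, an elaborate bath is unnecessary. A small, static volume of 150 mM NaCl and 4.15 mM KCl serves, with 10 mM glucose beyond two hours. Here, though, the design specifies both calcium and pH, and that mixture controls neither. The conventional buffered solution is required, and the procedure follows directly.

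1. Prepare a standard HEPES-buffered physiological saline containing potassium, magnesium and glucose. Omit serum, which contributes and binds calcium.
2. Divide it into three portions and add CaCl₂ to 0.5, 1.0 and 2.0 mM.
3. Adjust each to pH 7.4 at 37.5 °C, since buffer pH changes with temperature.
4. Assign each animal's pieces randomly to the solutions, rinse them in their assigned solution, and equilibrate them equally in an ample volume.
5. Film the pieces close together in time, varying the order between animals, and average several fields per piece.
6. Subtract each animal's 1.0 mM value from its other two values, and calculate mean differences and confidence intervals across animals.

Use the buffered solutions with specified calcium, and report these paired differences as the calcium response.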